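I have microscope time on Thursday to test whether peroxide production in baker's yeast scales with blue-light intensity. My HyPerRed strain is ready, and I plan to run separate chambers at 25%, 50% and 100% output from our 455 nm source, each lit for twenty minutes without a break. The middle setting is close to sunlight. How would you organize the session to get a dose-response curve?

Above all, run yeast expressing the peroxide-insensitive C199S probe at all three outputs, with unchanged acquisition settings. Bleaching can make raw HyPerRed traces slope downward after a flat couple of minutes, leaving your 100% chamber dimmest despite having the most peroxide. Time that flat stretch yourself, since it is not well established.

Calculate f = F(t)/F(before) for every cell. Divide each sensor f by the average control f from the same output and frame. This measures how much less the sensor faded, and it is the quantity to plot against intensity.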